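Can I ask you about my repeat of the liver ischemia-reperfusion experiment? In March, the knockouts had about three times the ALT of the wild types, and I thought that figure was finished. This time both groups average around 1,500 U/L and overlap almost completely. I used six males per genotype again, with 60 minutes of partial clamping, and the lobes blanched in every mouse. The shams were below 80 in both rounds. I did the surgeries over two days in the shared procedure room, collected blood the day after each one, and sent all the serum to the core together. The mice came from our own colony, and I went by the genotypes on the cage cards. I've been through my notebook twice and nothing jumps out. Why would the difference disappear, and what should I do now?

I'd check the genotypes first, because cage cards are the one unverified link, and mislabeled or mixed groups would give exactly this overlap. Re-genotype both cohorts from saved liver or ear tissue, with known controls, and check the breeders. Paraffin blocks can work if nothing else remains. Then compare with March's absolute values. If the knockouts fell, suspect their identity or a milder insult. If the wild types rose, suspect their identity or a harsher insult that masks the difference.

Next most likely is body temperature, especially in a shared room, since even a degree or two of cooling protects the liver. Blanching confirms occlusion, but doesn't establish equal injury. Plot each ALT by surgery day and order, and see whether genotype was confounded with either. Timing matters too, because ALT usually peaks around 6 to 12 hours and is falling by the next day. Compare the actual reperfusion intervals, along with fasting, anesthetic and age.

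Ask the core today whether the samples were diluted and whether any were flagged as over range. Values bunched tightly near 1,500 could be an assay ceiling, which a tenfold dilution will settle. Also have necrosis scored blind in the clamped lobes from both rounds. If the histological difference persists, the problem probably lies in serum timing or measurement.

If all that checks out, March may have overestimated the effect, which happens easily with six per group in this variable model. Run one decisive repeat with genotype-confirmed littermates from heterozygous crosses, powered for a smaller difference, probably 10 to 12 per genotype. Operate blind, balance genotypes within each day, hold rectal temperature near 37°C, and sample at exactly 6 and 24 hours.

Hold the figure until then, and report all valid rounds with experiment as a blocking factor. Unless you find a specific fault, this repeat counts as much as March does.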